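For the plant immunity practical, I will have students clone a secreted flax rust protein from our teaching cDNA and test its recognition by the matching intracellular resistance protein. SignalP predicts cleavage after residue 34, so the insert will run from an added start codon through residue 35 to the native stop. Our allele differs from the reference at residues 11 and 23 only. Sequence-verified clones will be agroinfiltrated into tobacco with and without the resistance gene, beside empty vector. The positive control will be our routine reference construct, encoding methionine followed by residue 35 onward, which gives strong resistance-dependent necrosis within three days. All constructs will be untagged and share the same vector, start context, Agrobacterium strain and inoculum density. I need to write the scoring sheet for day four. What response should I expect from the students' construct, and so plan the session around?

Residues 11 and 23 both lie within the 34 residues that the students will leave out. Their insert therefore encodes methionine followed by residue 35 onward, and over that stretch our allele matches the reference exactly. They will be making the same protein as the positive control.

That identity settles most of what could otherwise worry me. SignalP might have misplaced the natural cleavage site, and the extra methionine could affect processing or stability, but the control has the same amino terminus and is recognised strongly. Without its signal peptide, the protein should stay inside the plant cell, where the resistance protein can encounter it. Any effect of the two substitutions on secretion by the fungus has no bearing on this assay, and neither construct has a tag to interfere with recognition.

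Could the students' version be expressed much less well? The vector, start context, bacterial strain and inoculum density all match. There may be synonymous differences in the coding sequence, but these are unlikely to abolish a strong response, and sequence verification deals with cloning errors. Agrobacterium itself can cause yellowing in tobacco, and an overexpressed resistance protein can sometimes kill cells unaided, but the empty-vector patches with and without the resistance gene would reveal either effect. Toxicity from the rust protein would show where it is infiltrated alone. Beginners may bruise leaves or infiltrate unevenly, although a syringe mark is easy to distinguish from collapse across a whole patch.

I expect strong necrosis with the resistance gene, comparable to the positive control, and none without it or with empty vector. I am highly confident of that, allowing for the occasional failed infiltration, and day four leaves a day's margin over the control's usual timing. I will run the practical as designed and write the sheet around a clear positive result, with each patch scored as no necrosis, partial necrosis or confluent necrosis, and the students' construct expected to score the same as the reference.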